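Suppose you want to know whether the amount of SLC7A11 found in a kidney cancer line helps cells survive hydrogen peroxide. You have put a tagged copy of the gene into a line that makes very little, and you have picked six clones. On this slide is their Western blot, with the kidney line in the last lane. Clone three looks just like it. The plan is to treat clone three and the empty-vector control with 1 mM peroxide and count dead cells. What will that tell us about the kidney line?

It could mislead us, because clone three probably imports less cystine than the kidney line. Added SLC7A11 tends to deliver less transport for its band, even at moderate expression. It needs SLC3A2 to reach the surface and probably has to compete with other transporters for it. Your blot counts the protein wherever it sits.

So before adding peroxide, measure radiolabelled cystine uptake in the parent, all six clones and the kidney line together. Stay in the linear range and confirm specificity with erastin. Subtract background, divide by cell number, then divide by the parental value. Take the clone whose fold uptake matches the kidney line, and expect its band to look too dark. Then challenge it alongside the kidney line itself.

Why be so particular? At this peroxide dose, about fivefold uptake can protect, while nearly tenfold can increase death. The wrong clone can reverse your answer.

I can't give you a conversion factor. The evidence comes from a few lines with C-terminal tags, so compare uptake against band intensity in your own cells.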